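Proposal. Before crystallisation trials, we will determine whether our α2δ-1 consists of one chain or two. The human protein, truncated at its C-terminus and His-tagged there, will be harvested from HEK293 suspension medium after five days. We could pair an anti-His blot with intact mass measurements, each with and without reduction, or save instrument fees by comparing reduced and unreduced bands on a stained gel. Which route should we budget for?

Review. The cheaper route lets apparent size stand in for composition. That works only if an intact molecule cannot imitate a divided one, and electrophoresis, which responds to more than mass, gives no such guarantee.

For this secreted protein the imitation is known, although unexplained. Reduction moves mostly uncleaved material from roughly 200 to 180 kDa, much as the departure of δ would. You would enter crystallisation believing that you had the mature form while probably holding the precursor.

Budget for the first route, since the downward shift cannot demonstrate processing, however well its size fits. Your tag is on δ, so His signal remaining in the reduced main band identifies uncleaved chains. Keep the 25 kDa region on the blot to catch any released δ. For the masses, compare reduced directly with unreduced protein, because glycans spoil comparison with the sequence. Agreement within about 0.1 kDa supports one chain, and a loss of about 11 kDa plus glycans supports two. If blot and spectra conflict, repeat the reduction under denaturing conditions.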